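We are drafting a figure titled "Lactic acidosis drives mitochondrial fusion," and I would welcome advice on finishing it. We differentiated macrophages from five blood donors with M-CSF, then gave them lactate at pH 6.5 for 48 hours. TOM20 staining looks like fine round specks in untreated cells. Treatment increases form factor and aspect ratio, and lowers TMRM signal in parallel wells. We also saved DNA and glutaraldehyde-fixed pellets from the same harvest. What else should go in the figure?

Hold the title until you have sectioned those pellets. Round specks score near 1 on perimeter²/(4π × area), and nearly any deformation increases that. A rod three times as long as it is wide scores about 1.5, but so does a circle touching a bud a quarter of its diameter. Confocal blur can conceal the neck, and both shapes raise aspect ratio.

1. Make size by transmission electron microscopy the central panel. Measure maximum Feret diameter, the greatest distance across a profile, for about 100–150 mitochondria per condition across your donors. Plot the distributions and each donor's mean.
2. Revisit the highest-scoring confocal objects, looking for smooth tubules, buds or clusters.
3. Choose the title accordingly. Longer profiles and unbroken tubules support elongation, whereas smaller profiles are consistent with fragmentation.
4. Follow up the possible depolarization by checking mitochondrial DNA copy number and looking for mitochondria inside autophagic vacuoles. Lower copy number and engulfed mitochondria would make mitophagy more plausible.

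Evidence for budding in acidotic macrophages is limited and indirect. Time-lapse imaging would let you check it in your cells.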